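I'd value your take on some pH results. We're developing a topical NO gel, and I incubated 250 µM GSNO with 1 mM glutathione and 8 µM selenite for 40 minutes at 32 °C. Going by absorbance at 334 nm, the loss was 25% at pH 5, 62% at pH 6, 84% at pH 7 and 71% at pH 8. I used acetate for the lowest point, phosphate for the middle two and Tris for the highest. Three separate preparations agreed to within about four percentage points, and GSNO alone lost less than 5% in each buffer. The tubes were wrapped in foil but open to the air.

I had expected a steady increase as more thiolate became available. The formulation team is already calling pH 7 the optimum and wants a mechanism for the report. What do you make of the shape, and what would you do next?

The rise fits increasing thiolate, but I wouldn't call pH 7 the optimum yet. The dip at 8 is reproducible but coincides with the switch to Tris. Selenite and thiol can also form absorbing products, making a faster, finished reaction look incomplete at 40 minutes. Just 0.03 extra absorbance in a 1 cm cell would explain your dip. Alternatively, selenite-catalysed air oxidation could deplete glutathione faster there.

Next, run phosphate and Tris each at pH 7, 7.5 and 8, adjusted at 32 °C, with 0.1 mM DTPA to suppress trace metals. Scan every 30 seconds and compare initial rates. If A334 rebounds, use its minimum for a lower bound on loss and check whether the GSNO band has gone. Subtracting A500 won't remove this interference. If the dip survives in both buffers, repeat under nitrogen and compare remaining thiol.

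For the report, say that the absorbance decrease at 40 minutes was greatest at pH 7 in the buffers tested, with the true GSNO loss and mechanism unresolved. Measure NO release from the gel before choosing its pH, since GSNO loss also yields other products.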